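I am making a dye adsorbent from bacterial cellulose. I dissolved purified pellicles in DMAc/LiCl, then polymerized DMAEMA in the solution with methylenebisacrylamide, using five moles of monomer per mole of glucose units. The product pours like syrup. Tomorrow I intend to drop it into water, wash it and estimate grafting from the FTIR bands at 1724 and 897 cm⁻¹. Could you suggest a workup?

Going straight into water could overstate grafting tenfold or more. Pourable mixtures can carry crosslinked PDMAEMA particles, roughly 30 µm wide, which regenerating cellulose traps and washing cannot dissolve. Remove them first.

Dilute fivefold with DMAc/LiCl, keeping water out. Centrifuge at 1,450 × g for 10 minutes, then pass the supernatant through a 10–16 µm sinter. Only now precipitate, wash and dry the filtrate's cellulose. Its 1724/897 ratio is your relative grafting index. Evidence on the error's size is limited, so measure an unseparated portion alongside it.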